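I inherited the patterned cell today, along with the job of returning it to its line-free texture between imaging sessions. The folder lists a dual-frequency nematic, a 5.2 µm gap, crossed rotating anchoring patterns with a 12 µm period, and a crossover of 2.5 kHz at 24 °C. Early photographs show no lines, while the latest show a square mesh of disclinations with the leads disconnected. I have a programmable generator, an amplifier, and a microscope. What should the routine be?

A mesh like this forms when low-frequency drive is followed immediately by drive well above crossover, at roughly 14 to 20 Vrms. It outlasts the field because an energy barrier separates it from the texture that avoids lines by tilting out of plane.

My first impulse is to stand everything upright at low frequency. But reorienting the bulk need not destroy the network's structure, so parts could come back at zero field, and turning up the voltage would not reliably prevent that. I need to disrupt the lines beforehand. Driving near crossover does this through strong director fluctuations, even though the dielectric anisotropy vanishes there.

First, I will find where the field's aligning effect reverses on my own stage, since a warmer cell has a higher crossover.

Second, if it is still near 2.5 kHz, I will sweep from 7 kHz to 1 kHz at constant amplitude, starting with 8 Vrms and taking about forty seconds. This cell is fairly thick, so it may need somewhat more voltage.

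Third, I will watch for flickering and line breakup. If lines persist, I will slow down or raise the amplitude in small steps, remembering that heating grows roughly as frequency times voltage squared.

Fourth, I will hold at 1 kHz until the cell is mostly vertical with no lines, and only then switch off.

Finally, I will let it relax and look both with and without polarizers. Stray boundaries between shifted domains are tolerable, whereas any periodic mesh counts as failure.

The support for this is qualitative, with no established best speed, so I will run several write and erase cycles before trusting my settings. I am assuming that the line-free texture has the lowest free energy. If a line always stays in one spot, I will check for an anchoring defect, since no sweep can remove a line that the surface requires.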